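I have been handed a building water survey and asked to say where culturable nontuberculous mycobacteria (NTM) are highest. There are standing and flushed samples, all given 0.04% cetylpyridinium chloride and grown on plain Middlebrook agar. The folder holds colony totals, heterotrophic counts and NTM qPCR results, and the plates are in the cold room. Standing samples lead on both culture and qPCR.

A quick ranking could put the wrong building first. Where background bacteria abound, enough survive decontamination that my fullest plates might be under 10% NTM, while cleaner samples reach 75% or better. I cannot lean on qPCR, since it measures DNA in the water without telling me what grew.

I will look first for heterotrophic counts in the thousands per mL. Then I will have at least a tenth of every sample's colonies, chosen randomly, identified by MALDI-TOF, and scale each total by its own NTM share. I will report both values, marking overrun cultures as unreliable.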